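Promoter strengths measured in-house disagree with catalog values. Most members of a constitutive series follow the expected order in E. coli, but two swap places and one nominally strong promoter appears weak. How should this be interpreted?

Treat the swapped pair as normal variation and the weak promoter as a probable construct problem until it has been checked. Catalog values describe one reporter, plasmid, host and growth condition, so broad agreement in rank is about as much as can be expected. Neighbors within roughly twofold often trade places, although a swap between widely separated promoters suggests mixed-up tubes.

For the weak promoter, these are the causes to consider, likeliest first:

- The clone is mutated or misidentified. Strong expression favors mutants that lose it, and members of a series may differ by only a base or two. Sequence the whole plasmid from the culture that was measured, and rebuild it if necessary.
- The flanking sequence has changed its output. Polymerase also contacts DNA upstream of the -35 box, so even a four-base assembly scar can shift a short promoter as much as tenfold, and promoters differ in their sensitivity. A shifted transcription start can also alter mRNA folding and stability. Compare the junctions with the reference construct and restore its upstream flank, since an untested spacer can itself change expression. An insulator such as RiboJ helps only on the downstream side.
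- Expression is overloading the cells. Slow growth, mixed colony sizes or plasmid loss would point this way, and a low-copy backbone should restore the ranking.
- The measurement is misleading. A single endpoint can compare cultures in different growth phases, and dense cultures may lack the oxygen for reporter maturation. Measure during exponential growth with good shaking, and confirm the detector is in its linear range.

The quickest test is to restreak the outlier, look for a mixture of bright and dim colonies, and send it for sequencing along with the swapped pair. Meanwhile, measure three fresh transformants of each on two separate days. Subtract a reporter-free control, divide by OD, and normalize to a reference promoter on the same plate, such as J23101 for the Anderson series.

If the sequences are right, growth is normal and the differences persist, use the in-house values, since they describe the system actually being used, and remeasure if the upstream junction changes. When the goal is simply strong expression, substituting another strong member is quicker than explaining the outlier.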